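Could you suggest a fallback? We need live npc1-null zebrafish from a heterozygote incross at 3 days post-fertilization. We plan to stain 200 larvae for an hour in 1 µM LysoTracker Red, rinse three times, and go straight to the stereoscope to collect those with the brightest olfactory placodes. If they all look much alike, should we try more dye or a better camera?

Before changing either, consider when you are looking. You would be judging a label just after loading, in a population where everyone takes it up. When two groups load similarly but clear at different rates, they overlap at first and separate only after the supply is removed.

Your normal siblings take up LysoTracker too, and freshly stained mutants are only slightly brighter. More dye might simply brighten both. With three siblings for every mutant, picking from the top of that crowd risks filling your dish with the wrong fish.

What identifies the mutants is how long they keep the dye, probably because their lysosomal compartment is enlarged. So keep your stain and rinses, then leave the larvae in dye-free egg water for two hours, dark, at 28.5°C. Extra quick rinses won't replace the wait, and mutant placodes stay bright for several hours. Carry known wild types alongside, and if they haven't faded, change the water and wait longer. Once they have, anesthetize small batches in 0.16 mg/ml tricaine and keep the larvae whose placodes still shine, which should be about fifty of your 200.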